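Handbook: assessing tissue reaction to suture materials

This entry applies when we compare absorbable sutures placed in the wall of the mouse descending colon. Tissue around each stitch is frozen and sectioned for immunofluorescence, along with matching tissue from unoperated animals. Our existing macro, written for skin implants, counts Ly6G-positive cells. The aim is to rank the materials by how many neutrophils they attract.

1. Replace the skin panel with neutrophil elastase, EpCAM and DAPI. Normal distal colonocytes carry plenty of Ly6G, so the old macro could penalise a suture simply because the lining heals well over it. Stricter thresholds cannot correct genuine expression.
2. Match the distance from the anus across animals, because epithelial Ly6G ranges from strong distally to little or none proximally.
3. Mark EpCAM-positive cells first, and accept only elastase-positive cells outside that class. This step matters most, as it separates regrowing lining from infiltrate. Verify ring-shaped or lobed nuclei in a sample.
4. Review neutrophils lodged in epithelium manually, because adjacent signals merge. For archived slides bearing only Ly6G, confine automated counting to lamina propria and submucosa.
5. Report each animal's neutrophils per millimetre of muscularis mucosae, since swelling around stitches enlarges the area.
6. Confirm that unoperated tissue scores almost zero, as the workflow has not been formally validated. Unbroken rows of counted cells along crypts suggest that colonocytes have slipped through.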